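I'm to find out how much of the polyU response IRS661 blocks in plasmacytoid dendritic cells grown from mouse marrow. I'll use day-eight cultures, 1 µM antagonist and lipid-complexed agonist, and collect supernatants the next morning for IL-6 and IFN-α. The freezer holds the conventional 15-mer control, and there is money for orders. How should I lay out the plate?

Whatever I compare against will define "no effect", and so far I have only a label's word for that. A blank with a signal of its own shifts every answer measured from it. Bacterial reporter assays show how: the construct with no inserted DNA can, for unknown reasons, read above a fragment's true background, so a weak promoter disappears.

My error would run the other way. The 15-mer is known, on one laboratory's evidence, to induce both cytokines in these cells at 1 µM and to boost polyU-driven IL-6. Against that raised reference I'd credit IRS661 with too much inhibition. Agonist-driven IFN-α hardly moves, so it wouldn't warn me.

I'll order two scrambles of IRS661 instead, both fully phosphorothioated 20-mers lacking the inhibitory motif, CpGs and guanine runs. Rows will be vehicle, each scramble and antagonist, with every oligo at 1 µM. Columns will be medium, lipid alone and complexed polyU. I'll measure both cytokines everywhere, and adopt a scramble only if it is silent without agonist and tracks vehicle with agonist across independent cultures.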